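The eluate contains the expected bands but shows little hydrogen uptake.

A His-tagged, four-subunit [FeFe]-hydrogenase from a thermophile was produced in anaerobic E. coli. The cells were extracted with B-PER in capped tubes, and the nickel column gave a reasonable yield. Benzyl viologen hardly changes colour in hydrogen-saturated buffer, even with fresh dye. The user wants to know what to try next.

Suspect the lysis before the construct. Detergent cocktails can leave such complexes nearly inactive yet easy to purify. Sonicate a fresh pellet in buffer containing 1 mM DTT and, for flavin enzymes, 2 mM FMN. Use about 20% amplitude, pulsing 5 seconds on and 5 off, and keep it below 10 °C. Nitrogen-saturated buffers and argon flushing can control oxygen well enough without a glovebox. Change both buffer and method, because the evidence covers one enzyme and the cause is uncertain. Compare activity per milligram with the earlier preparation.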